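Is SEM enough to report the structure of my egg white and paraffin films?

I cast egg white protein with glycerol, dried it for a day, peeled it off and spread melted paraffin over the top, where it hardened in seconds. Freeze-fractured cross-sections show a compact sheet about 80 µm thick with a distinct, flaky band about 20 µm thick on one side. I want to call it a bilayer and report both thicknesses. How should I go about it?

Best answer: Yes, call it a bilayer and measure it from your micrographs.

The case in which fracture SEM deserves suspicion is a film made by emulsifying wax into the protein solution and drying it slowly. Some wax can then move to either face while the rest remains as globules. Since the image mostly conveys relief, those outer zones may go unseen, and the film gets labeled dispersed. Dyeing the lipid, viewing optical sections and examining both surfaces guards against that mistake.

You put the paraffin on a sheet that was already dry, and it set at once. There was no emulsion to separate, and the band appears where you applied it. Routine thickness measurement is all you need.

1. Take strips from at least three independently made films, including central and outer positions, because hand spreading can be uneven.
2. Fracture them after cooling in liquid nitrogen, keeping track of the coated side.
3. Mount them with the broken edge facing the beam squarely. A tilted edge distorts the apparent thickness.
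4. Apply a thin metal coat and use a low accelerating voltage and beam current, since paraffin softens easily.
5. Photograph several fields per strip with the whole thickness and a scale bar in view.
6. Measure each layer perpendicular to the interface at evenly spaced points. If the layers have parted during fracture, leave the gap out and mention it.
7. Average the readings within each film, then give the mean and standard deviation across films. Check the total against a micrometer reading.

For the results section, you could write, "Cross-sections showed a bilayer consisting of a compact protein sheet and a paraffin coating," followed by the two thicknesses.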